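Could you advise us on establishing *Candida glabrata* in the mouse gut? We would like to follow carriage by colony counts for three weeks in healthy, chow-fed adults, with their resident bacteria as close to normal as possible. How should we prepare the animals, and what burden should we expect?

Leave out antibiotics, which would disrupt those bacteria. One gavage can sustain three weeks of carriage, at a modest 10³ CFU/g or so in the cecum. Other labs see the yeast vanish within two weeks, so try a few cages first.

Give 10⁸ live cells, keeping saline controls separate. Culture stool twice weekly and ceca on day 21, including undiluted homogenate so that you catch low counts. If sensitive plates go blank despite a viable dose, the clearance is real. Expand when most mice hold steady to the end and controls stay clean.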